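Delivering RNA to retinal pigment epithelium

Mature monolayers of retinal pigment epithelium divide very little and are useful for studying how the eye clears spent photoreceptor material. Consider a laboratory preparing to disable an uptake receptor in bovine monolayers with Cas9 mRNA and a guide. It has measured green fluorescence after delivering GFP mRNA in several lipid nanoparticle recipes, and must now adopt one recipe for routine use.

Base the decision on editing, and include the weakly fluorescent recipes. Prepare each with Cas9 mRNA and an identical guide, dose at least three wells equally, and sequence the target about a fortnight later. Adopt the recipe with the highest mean indel fraction at acceptable viability.

This step matters because performance depends on cargo. Success with one short reporter transcript does not ensure joint delivery of a long transcript and a guide, and a much brighter recipe can edit substantially less. The sparse evidence comes from neurons, so the order in epithelium must be established by measurement.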